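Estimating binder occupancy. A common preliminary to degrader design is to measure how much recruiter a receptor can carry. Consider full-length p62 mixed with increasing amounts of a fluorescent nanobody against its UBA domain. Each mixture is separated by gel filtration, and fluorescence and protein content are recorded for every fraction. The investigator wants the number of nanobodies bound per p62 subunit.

First locate the receptor. Counting only void fluorescence assumes that oligomers survive, yet a UBA nanobody can disrupt them while PB1 remains intact. Bound material then elutes later, near an assembly-defective PB1 mutant, and may be mistaken for unbound label.

Run that mutant and free nanobody as references, and find full-length p62 on gels. Divide moles of bound nanobody by moles of p62 across all p62-containing fractions. Disruption is established for just one nanobody, so check each candidate. High occupancy alone cannot predict degradation, because a disruptive recruiter may clear only densely clustered cargo.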